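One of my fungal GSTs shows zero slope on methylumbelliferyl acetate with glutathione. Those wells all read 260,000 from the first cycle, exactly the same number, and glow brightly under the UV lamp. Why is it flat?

The detector is saturated. An identical 260,000 in every well is the reader's ceiling, and the glow means plenty of free methylumbelliferone is already there.

1. Lower the gain until a methylumbelliferone standard matching your highest expected product concentration reads about 80% of maximum, then run fresh wells.
2. Include substrate alone and substrate plus glutathione. If the first starts bright, the stock has probably hydrolysed, so remake it in dry DMSO. If the second climbs quickly, glutathione is cleaving the ester itself, so try 1 mM or less at pH 6.5 to 7.
3. If only the enzyme wells are bright, the reaction may be finishing before the first read. Dilute the enzyme 10-fold and 100-fold, add substrate last and read immediately.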